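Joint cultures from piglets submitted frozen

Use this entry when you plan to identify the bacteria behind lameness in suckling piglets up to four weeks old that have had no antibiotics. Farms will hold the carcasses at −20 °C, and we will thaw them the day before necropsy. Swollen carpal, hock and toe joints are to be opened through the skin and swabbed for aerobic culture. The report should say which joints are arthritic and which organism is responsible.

Each culture comes from a carcass that has been frozen, thawed and cut open, and the plate does not show when its bacteria arrived. With a flame as the only skin preparation, about two thirds of swabs grow mixed flora. Freezing and thawing may contribute, but their role is unproven.

1. Choose the joints and record their appearance. Examine every limb, because most of these piglets have arthritis in several joints.

2. Disinfect the skin with 70% alcohol, put the bottle out of reach of the burner, and flame for 2–4 seconds. This step matters most, as adding alcohol roughly halves mixed cultures. It probably removes skin contaminants that withstand flaming, although more practised handling could explain part of the improvement.

3. Incise with a sterile blade and swab the synovial membrane. Keep clear of the skin edges so that the sample represents the joint.

4. For comparison, sample a normal-looking opposite joint in the same way, before the affected one. Do not call it a negative control. Over half of such joints yield bacteria, which could mean either contamination or early infection.

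5. Fix synovial tissue for histology, since growth by itself does not establish arthritis.

6. Record the purity and amount of growth beside the lesions. Staphylococcus hyicus is almost as common in normal-looking joints as in arthritic ones, but it does cause arthritis, and moderate or profuse pure growth goes with inflammation. Streptococcus dysgalactiae subsp. equisimilis is several times more frequent in arthritic joints.

7. Log the share of mixed cultures, expecting nearly a third. If it stays well above that, swab the prepared skin just before cutting to look for survivors. If the skin is clean, the first remedy to try, still unproven, is aspiration under sedation or immediately after euthanasia.

8. Name a causative organism only when culture and lesions support each other.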